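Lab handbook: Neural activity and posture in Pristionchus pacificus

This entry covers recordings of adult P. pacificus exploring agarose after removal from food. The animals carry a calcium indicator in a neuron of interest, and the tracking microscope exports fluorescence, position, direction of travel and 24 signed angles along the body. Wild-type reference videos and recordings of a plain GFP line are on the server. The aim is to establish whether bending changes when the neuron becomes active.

1. Pool wild-type Pristionchus angle vectors, θ, from both straight travel and turns, and run principal component analysis. Keep these components, the eigenworms, for every strain and condition so that amplitudes are comparable.

2. Split each posture in two. Undulation is u = (θ·e₁)e₁ + (θ·e₂)e₂, using the first two eigenworms, and turning is the entire remainder, r = θ − u. This step matters most. In C. elegans, one mode tends to grow as the other shrinks, so summed angles can conceal a real change. Signed averages and phase tests also miss changes without a consistent side or phase.

3. Calculate U = Σ|uᵢ| and T = Σ|rᵢ|. Obtain the total directly as Σ|θᵢ|, because it generally differs from U + T.

4. Validate the split, since another species may move differently. Four eigenworms should explain roughly 85% of the variance or more. Plotted against body position and time, u should form travelling waves whose frequency follows speed, and T should increase on curved paths. View frames with high T, because tracking errors land there too.

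5. Keep forward movement for the main analysis. Treat pauses and reversals separately, as they can bring large calcium signals of their own.

6. Average U, T and the total around calcium peaks, starting with comparison windows of one to two seconds and adjusting to transient length. Do so even when overall correlations are negligible, because long recordings dilute brief effects.

7. Confirm any change across animals, against time-shifted traces and in the GFP line, to guard against chance alignment and motion artifacts. The neural evidence for this approach comes from just one C. elegans neuron.

8. Report opposing changes as a single shift in bending type, since the modes are already inversely related. They cannot separate motor command from sensory feedback. If both are flat, report that, because a level total does not prove cancellation.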